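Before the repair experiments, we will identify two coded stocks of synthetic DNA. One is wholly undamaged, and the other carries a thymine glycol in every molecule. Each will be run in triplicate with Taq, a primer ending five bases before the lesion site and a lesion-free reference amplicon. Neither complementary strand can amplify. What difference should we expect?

This test depends on damage holding up a polymerase, and any copying that slips past makes damaged material look partly sound. That will happen here, with the glycol stock appearing roughly 6% undamaged. If you were measuring slight repair, it would justify a primer that covers the lesion and ends one base beyond.

You are only deciding which of two pure stocks is which, however. Expect the damaged one to lag by about four cycles after normalisation, far beyond ordinary scatter among triplicates. Another cycle or two could not change the assignment. Run the test as written, and label the stock with the larger test-minus-reference Ct as damaged.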